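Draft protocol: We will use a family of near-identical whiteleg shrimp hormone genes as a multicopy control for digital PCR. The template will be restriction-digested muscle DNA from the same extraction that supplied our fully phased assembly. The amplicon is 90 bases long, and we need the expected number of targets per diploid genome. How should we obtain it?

Comments: Variation between animals would ordinarily be a worry, but assembly and assay share one extraction.

Near-identical genes can be pieces of a larger repeat, whose multiplication gets mistaken for their own. In shrimp, a large integrated DNA virus carries hormone-like genes, so its many copies can pass for an expanded host family. Introns and intact reading frames don't exclude this.

That error, however, requires a claim about host genes or their duplication. You are asking how many templates are in the tube. A matching site in an integrated virus is as real a template as any other, and subtracting it would make your expectation too low. An ordinary sequence search will do.

1. Search both haplotypes for the primer and probe sites.
2. Keep correctly oriented matches of the expected length that the digest leaves intact.
3. Add them all together to get targets per diploid genome.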